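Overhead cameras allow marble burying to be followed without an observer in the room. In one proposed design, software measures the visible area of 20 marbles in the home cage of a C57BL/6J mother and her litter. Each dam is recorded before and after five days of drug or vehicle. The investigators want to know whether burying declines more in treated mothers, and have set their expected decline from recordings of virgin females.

Neither precise imaging nor repeated measurement can reveal a decline in a behavior that is already almost absent. A dam accompanied by pups covers around one marble in twenty, at home or elsewhere, so her change score has almost no room to be negative.

Remove the litter before every recording and keep it warm in another room, beyond hearing. Allow the dam 30 minutes on 5 cm of sawdust, then record 20 minutes with the marbles. Have the software count those at least two-thirds hidden. Match litter size, postpartum days, and separation time between groups. Compare their changes only after confirming that vehicle dams remain well above the floor at both sessions, and use activity and rotarod measurements to check for sedation.

Replace the estimate from virgins with pilot data from mothers. Repeated low-dose citalopram can nearly erase the burying that separation brings out while having no effect in virgins. Because the supporting evidence is limited, first record untreated dams with and without pups on your own system. If litters must remain, select another primary outcome.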